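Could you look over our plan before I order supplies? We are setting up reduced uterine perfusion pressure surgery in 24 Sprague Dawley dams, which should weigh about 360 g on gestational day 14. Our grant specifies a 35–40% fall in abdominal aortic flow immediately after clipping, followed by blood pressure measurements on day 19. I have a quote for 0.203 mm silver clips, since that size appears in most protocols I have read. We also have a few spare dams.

Change the order, because 0.203 mm will probably cut immediate flow by 85% or more. Start at 0.43 mm, with 0.38 and 0.48 mm as alternatives, since that older estimate needs checking.

In your spare dams, position a transit-time probe on the infrarenal aorta below the clip site. Hold anesthesia steady and record ten minutes before placement and five after. Calculate 100 × (1 − flow after / flow before). Widen in small steps if it exceeds 40%, and tighten if it falls below 35%. Do not count on this gentler restriction producing the conventional hypertension.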